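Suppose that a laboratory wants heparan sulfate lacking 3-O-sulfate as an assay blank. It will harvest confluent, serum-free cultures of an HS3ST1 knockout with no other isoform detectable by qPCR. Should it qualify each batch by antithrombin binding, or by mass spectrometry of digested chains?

The first option asks one selective binder to vouch for an entire chemical class. Variants without its preferred feature will read as absent. Embryologists meet this when the marker TEX14, which accumulates slowly, misses newly formed bridges between mouse germ cells.

Here the overlooked variants are 3-O-sulfated motifs that antithrombin doesn't bind. Subtracting a blank that contains them could make every sample read low.

Choose mass spectrometry, because neither undetectable transcripts nor background binding proves a knockout free of 3-O-sulfate. Most of the measured total can survive. Digest with heparin lyases I and II, and quantify disaccharides and tetrasaccharides by LC-MS/MS against carbon-13 standards for several motifs. Accept the batch as a blank only for structures shown to be missing.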